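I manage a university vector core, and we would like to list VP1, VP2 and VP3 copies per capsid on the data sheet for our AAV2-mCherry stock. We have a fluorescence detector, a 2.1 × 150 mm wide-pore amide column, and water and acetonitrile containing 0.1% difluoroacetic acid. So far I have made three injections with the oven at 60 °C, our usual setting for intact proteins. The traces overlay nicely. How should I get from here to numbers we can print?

Set the oven to 25 °C and collect new traces before calculating anything. Your column works by hydrophilic interaction, in which proteins partition into a water-rich surface layer. That process is considered exothermic, so heating weakens retention, and AAV2's closely spaced VP1 and VP2 run together. Integration then gives part of VP1 to VP2. At 60 °C you could print a VP1:VP2 ratio about half of what a cool run gives, with the wrong protein ahead. Your traces would still overlay, because each injection repeats the same error.

1. Keep your solvents and equilibrate at 25 °C. Load at 85% acetonitrile, then try 64.5% to 58.5% over 21 minutes at 0.1 mL/min. Leave time for the proteins to emerge later than before.
2. Label the main peaks VP3, VP1 and VP2, in that order. Give any small peak between VP3 and VP1 its own integration window, since it is probably modified VP3.
3. Inject the same stock at 25, 45 and 60 °C. Keep the setting that best resolves VP1 from VP2 with acceptable recovery and carryover. If one shrinks as the other grows while their total holds steady, you are seeing overlap.
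4. Divide each area by that protein's tryptophan count. Divide each result by the sum of the results and multiply by 60. This approximate correction reduces VP1:VP2 by about a fifth, but it cannot unmix peaks.
5. Send an aliquot for deconvoluted intact mass spectrometry, which distinguishes coeluting proteins. Have the extracted ion areas summed over each protein's proteoforms and normalized to 60.
6. If the pair stays merged and you have no independent check, print one combined VP1 and VP2 figure.

Describe the values as estimates, since neither detector establishes absolute composition. Support for 25 °C is narrow and does not cover colder settings, so repeat step 3 whenever the core changes column or serotype.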